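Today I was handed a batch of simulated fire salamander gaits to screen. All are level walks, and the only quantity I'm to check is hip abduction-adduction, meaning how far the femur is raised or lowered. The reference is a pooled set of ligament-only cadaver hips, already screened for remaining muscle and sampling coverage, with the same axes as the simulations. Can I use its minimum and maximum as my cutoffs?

Use the pooled minimum and maximum as they stand. The case that would make me hesitate is hip extension, where a fire salamander's ordinary walk can read about 20° beyond cadaver hips from other individuals. It remains open whether that is real movement or an offset. For an excess like that, I'd have a colleague redo the alignment and then, if needed, try a comparison with living strides before judging the gait.

But I'm checking abduction-adduction alone. On that axis, level walking in this species lies inside the pooled cadaver limits, so the cutoffs won't throw out the ordinary motion I want to keep. Some combinations of hip rotations do fall outside just before toe-off, but my task doesn't involve combinations. The pool has also been screened already.

So I need no extra registration or allowance. For each gait, I'll find the lowest and highest abduction-adduction angles over the stride and compare them with the pooled endpoints. I'll pass those inside on this axis and fail those outside.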